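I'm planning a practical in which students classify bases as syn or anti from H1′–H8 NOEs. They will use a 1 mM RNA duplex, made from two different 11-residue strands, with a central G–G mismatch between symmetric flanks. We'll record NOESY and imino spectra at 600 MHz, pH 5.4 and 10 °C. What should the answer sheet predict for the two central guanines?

Your exercise turns peak strength into distance, at a site where two identical partners could trade roles. When a nucleus moves between environments at a rate near their frequency difference, its signal spreads out and can sink into the noise. Two protons can then be close together and still give a feeble cross peak.

Here the partners are the guanines, which often alternate between syn–anti and anti–syn. A stationary syn base, with H1′ and H8 about 2.5 Å apart, gives roughly ten times the NOE of an anti base at 3.7 Å. Broadening can erase that contrast, so your students may well label both anti. They will probably also see two upfield iminos and count two hydrogen bonds, although in a cold, acidic sample an exposed imino can stay visible.

The sheet should therefore predict weak, broad H1′–H8 peaks and two upfield iminos, and explain them as an exchanging Hoogsteen pair. The anti guanine donates from its imino and amino groups to the O6 and N7 of the syn guanine, whose own imino faces the solvent. With your symmetric flanks, each imino peak represents a state, and both residues contribute to it.

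Before the class, test that answer on a second duplex with N1-methylguanosine at one mismatch position, which should hold that base syn. In an aromatic carbon–proton correlation spectrum, look for its C8 about 4 ppm downfield of the helical anti values. The exposed imino should vanish while the others barely move, showing that the methyl has caught a state that was already there.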